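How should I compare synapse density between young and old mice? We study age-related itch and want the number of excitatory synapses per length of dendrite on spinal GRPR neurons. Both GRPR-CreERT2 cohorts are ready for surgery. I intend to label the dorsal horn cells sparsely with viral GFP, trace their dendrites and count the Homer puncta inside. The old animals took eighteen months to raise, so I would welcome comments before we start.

Add a Cre-dependent PSD95-tagRFP virus to the GFP injection, and count its puncta as your synapses. On these neurons, Homer antibodies leave many excitatory contacts faint or invisible. Neither strong staining next door nor normal Homer1 transcript levels rules this out, because both accompany the problem. With Homer alone, you could not tell whether an age difference reflected synapse number or detectability.

Per 300 nl injection, use about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP. Give tamoxifen four to five days afterwards and perfuse at around day 18. Pilot this in spare mice, since tracing may require sparser labelling. On branches carrying both labels, count red puncta in spines and shafts and divide by traced length. Most spines should contain one.

The tag is not proven to reveal every synapse, and overexpression can itself change synapse number. Keep some fill-only mice at each age to compare spine densities, and check that the red puncta lie opposite glutamatergic terminals.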